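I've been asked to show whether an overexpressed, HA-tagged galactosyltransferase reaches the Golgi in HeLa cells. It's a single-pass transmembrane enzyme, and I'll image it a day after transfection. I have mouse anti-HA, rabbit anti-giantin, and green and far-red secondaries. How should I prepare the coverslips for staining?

Bleed-through is the usual fear with colocalization, but these dyes are well separated.

What about fixing a heavily expressed protein to find its organelle? Any copies floating free get locked in and can obscure the attached ones. Rab12 can lose its Golgi pattern that way, whichever end is tagged, and the answer there is to release the cytosol with cold digitonin before fixation. Labs differ on how well that works, so it would need checking in a Rab project.

But that masking requires a cytosolic pool. My enzyme is inserted into the ER membrane as it's made and travels onward within membranes, so extraction would have no such pool to remove.

I'll fix directly in 4% paraformaldehyde for 15 minutes, block with 0.1% Triton present, and stain.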